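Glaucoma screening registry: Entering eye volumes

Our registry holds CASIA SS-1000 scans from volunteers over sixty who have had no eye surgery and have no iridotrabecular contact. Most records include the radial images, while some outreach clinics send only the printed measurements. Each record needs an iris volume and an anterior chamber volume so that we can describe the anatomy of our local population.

People usually transcribe the displayed volumes, but the software clips the iris even on clean scans, losing about 7-10%.

1. Extend each slice's iris outline to the ciliary body junction and pupil margin, then recalculate. Prioritize the root, because peripheral tissue contributes most.
2. Without images, add 3-3.5 µL and mark the value as estimated, because eyes differ.
3. Accept the chamber reading for most purposes, since it runs only about 1% high.
4. Check the offset against our retraced records, because it may not transfer between software versions or populations.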